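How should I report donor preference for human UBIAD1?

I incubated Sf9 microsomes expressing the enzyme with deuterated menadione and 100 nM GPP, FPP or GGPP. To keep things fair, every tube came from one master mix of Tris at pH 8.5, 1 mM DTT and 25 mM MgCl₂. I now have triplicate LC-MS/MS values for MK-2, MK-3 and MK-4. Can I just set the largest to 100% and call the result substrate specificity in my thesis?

Those percentages would describe preference at 25 mM MgCl₂ only. Magnesium is standard for the UbiA family, but with microsomal human UBIAD1 it pushes your three reactions in different directions. MK-2 and MK-3 production climbs as you approach 30 mM, while MK-4 production is greatest without any addition and declines. Your master mix therefore probably flatters GPP and FPP at the expense of GGPP.

Make a fresh mix without divalent metal, and give each donor its own series of 0, 0.1, 1, 10 and 30 mM MgCl₂. Include 25 mM to connect with your existing data. The fraction of MK-4 signal you lost is 1 − (rate at 25 mM / rate with none added). If FPP activity rises while GGPP activity drops, general damage to the enzyme is an unlikely explanation.

In your thesis, tabulate the donors under one common condition and again at their separate optima, stating the magnesium each time. Not every lab sees this pattern, so trust your own curves, and establish magnesium and pH afresh whenever the preparation changes.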